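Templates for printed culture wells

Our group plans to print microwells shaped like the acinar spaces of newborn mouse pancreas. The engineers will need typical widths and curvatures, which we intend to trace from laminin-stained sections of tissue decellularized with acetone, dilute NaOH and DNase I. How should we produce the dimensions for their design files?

1. Crosslink the fresh tissue first, with 5 minutes of room-temperature agitation in 5 mM EDC carbodiimide in 0.1 M MES, pH 4.7. Without this, even brief-alkali processing collapses newborn mouse pancreas, and the printer would copy the distortion.

2. Rinse in water and decellularize as planned, because the treatment preserves architecture and basement membranes without blocking cell removal.

3. Compare laminin outlines with native sections, because looking intact does not guarantee exact dimensions.

4. Send the engineers tracings from the crosslinked scaffolds that match.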